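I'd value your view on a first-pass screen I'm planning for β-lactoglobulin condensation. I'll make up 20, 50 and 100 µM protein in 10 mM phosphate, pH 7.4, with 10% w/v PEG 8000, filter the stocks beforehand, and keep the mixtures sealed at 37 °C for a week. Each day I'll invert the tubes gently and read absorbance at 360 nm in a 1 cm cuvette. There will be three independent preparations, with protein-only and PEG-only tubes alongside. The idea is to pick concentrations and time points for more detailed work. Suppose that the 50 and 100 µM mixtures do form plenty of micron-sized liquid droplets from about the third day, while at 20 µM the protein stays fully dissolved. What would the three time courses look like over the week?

At 360 nm, neither the protein nor PEG absorbs appreciably, so your readings will mainly reflect scattering. Plentiful micron-sized droplets should scatter strongly over a 1 cm path. They can settle between readings, but gentle inversion should resuspend most of them if you read promptly.

Solid aggregates or fibrils would also scatter, but they would need to form in quantity to distort these curves. That is unlikely at pH 7.4 and 37 °C, well below the protein's unfolding temperature and far from the hot, acidic conditions usually used to fibrillate it. Your protein-only tubes will flag aggregation that occurs without PEG, and microscopy of the selected samples can confirm liquid behaviour in the follow-up.

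You should see the 20 µM mixture stay flat, close to the PEG-only and protein-only baselines, all week. The 50 and 100 µM mixtures should stay near baseline for about two days, rise clearly around day three, and then climb further or level off, with 100 µM probably higher and perhaps slightly earlier. A late dip could reflect coalescence or droplets sticking to the tube, so the heights won't be strictly proportional to the amount condensed. The screen should serve its purpose, pointing you to 50 and 100 µM, sampled at about day two, days three to four, and day seven.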